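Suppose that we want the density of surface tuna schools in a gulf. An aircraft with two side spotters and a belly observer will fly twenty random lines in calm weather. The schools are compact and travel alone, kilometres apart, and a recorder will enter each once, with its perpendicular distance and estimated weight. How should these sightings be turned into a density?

The familiar worry, a blind zone under the aircraft, is met by the belly observer. A subtler one is whether "one sighting" always means the same thing, since units that crowd together get tallied as fewer, bigger ones. Under a microscope, several nanoparticles can pass for one spot in just this way.

Where tuna form loose patches, spotters may split them nearby and combine them far away, imitating a loss of detection. One would then plot total schools and biomass against distance, and choose a strip transect if they were flat. But that requires neighbours to combine. These schools are solitary and sharply bounded, so a sighting is one school at any range, and a decline with distance reflects real misses.

Use ordinary distance sampling. Fit a detection function with school weight as a covariate, sum the reciprocals of the schools' detection probabilities, divide by the area covered, and bootstrap lines for an interval.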